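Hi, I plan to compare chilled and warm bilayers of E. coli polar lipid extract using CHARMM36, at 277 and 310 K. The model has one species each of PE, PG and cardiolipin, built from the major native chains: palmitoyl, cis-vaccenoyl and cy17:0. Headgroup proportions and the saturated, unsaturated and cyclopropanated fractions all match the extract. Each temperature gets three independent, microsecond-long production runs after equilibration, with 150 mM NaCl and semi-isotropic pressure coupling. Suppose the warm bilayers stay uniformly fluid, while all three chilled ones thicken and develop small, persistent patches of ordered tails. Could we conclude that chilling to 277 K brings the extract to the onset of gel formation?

Thickening alone would tell you little, since fluid bilayers also thicken on cooling as their chains straighten. Persistent ordered patches are more suggestive. Seeing them in three independent runs, and never at 310 K, would make a chance fluctuation unlikely, and your salt and pressure coupling are conventional. A microsecond may be too short to complete a transition, but you are claiming only its onset, so sampling is not the main obstacle.

The harder step is from the model to the extract. Matching headgroup and chain fractions works well for fluid properties such as area and thickness, which are roughly averages over the components. Gel formation instead begins with the highest-melting molecules, so it depends on which chains are paired on which headgroup and on how readily those molecules pack with their neighbours. The extract spreads its chains over dozens of species, whereas your model makes all the PE, roughly two thirds or more of the lipid, a single species. PE melts well above PG with the same chains, so your patches could simply be that one artificially abundant lipid approaching its own transition, though reports are mixed on whether simplifying a mixture makes it too ordered. The error could also go the other way, because minor disaturated species missing from your model might start ordering in the extract at a higher temperature. Matching the overall fractions constrains neither effect, and all three replicates share the simplification.

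CHARMM36 was also tuned mainly on fluid bilayers. I would not assume that it places transitions within a few kelvin, particularly for cyclopropanated chains, and an error that small could decide whether patches appear at 277 K. Real E. coli lipids do order on cooling, so your interpretation is plausible, but that does not locate the onset.

You could therefore conclude that this three-species model shows incipient ordering at 277 K, but the risk that its composition sets that temperature is too large to extend the claim to the extract. Run the comparison and report it as a property of the model. If you need the claim about the extract, measure its transition by calorimetry on vesicles in the same 150 mM NaCl.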